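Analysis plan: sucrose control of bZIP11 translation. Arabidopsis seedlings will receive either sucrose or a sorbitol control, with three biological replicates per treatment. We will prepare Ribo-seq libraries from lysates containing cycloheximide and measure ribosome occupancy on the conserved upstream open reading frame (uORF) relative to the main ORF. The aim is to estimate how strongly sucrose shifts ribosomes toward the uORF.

We will excise about 20–38 nt from the monosome fraction. Despite cycloheximide, Arabidopsis ribosomes leave 21–25 nt footprints as well as long ones, and the customary 27–36 nt slice loses them. Because they can be enriched near start codons, that slice probably understates relative uORF occupancy, though perhaps not by much. Their share is usually minor but varies between labs, so we will measure the effect here.

1. We will identify both size classes by plotting read ends around stop codons, expecting periodic reads with shared 5′ ends and 3′ ends about 7–12 nt apart.
2. We will count in-frame reads within each ORF, including start and stop codons, under one rule for both classes.
3. For every replicate, we will divide raw uORF counts by raw main-ORF counts, first using all sizes and then using only 27–36 nt reads.
4. We will calculate the sucrose-to-sorbitol fold change from each version.

If the versions differ consistently enough to alter our conclusion about sucrose, we will report short, long and combined values. Otherwise, we will report one fold change with its size window.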